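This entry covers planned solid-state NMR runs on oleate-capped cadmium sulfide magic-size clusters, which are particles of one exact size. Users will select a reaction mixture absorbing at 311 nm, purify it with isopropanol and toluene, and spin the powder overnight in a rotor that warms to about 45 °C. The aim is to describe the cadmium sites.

1. Compare absorption spectra before and after purification, because this workup sometimes turns these clusters into ordinary quantum dots. Outcomes vary among labs, so test your batch.
2. If new longer-wavelength absorption suggests dots, try faster drying, or synthesize with phenylacetic acid, a workable substitute for oleic acid. Then recheck.
3. Hold spare powder through the planned storage and rotor conditions, redisperse it and measure immediately. Warmth alone converts these clusters into a second structure absorbing at 322 nm. If that peak grows, try cooling and retest.
4. Measure the recovered powder, since NMR sums everything present. Keep the run only if absorption is unchanged.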